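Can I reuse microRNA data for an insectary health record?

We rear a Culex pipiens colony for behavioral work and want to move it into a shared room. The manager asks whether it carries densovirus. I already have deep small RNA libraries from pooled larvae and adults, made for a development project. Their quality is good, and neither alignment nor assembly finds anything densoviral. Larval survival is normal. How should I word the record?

Write "status undetermined, with no viral small RNAs found," and keep the colony separate until you have tested it by PCR.

Your libraries capture what the mosquitoes' silencing machinery acts on, which may leave out a resident virus. Cultured mosquito cells can harbor densovirus without yielding its small RNAs, however good the library. The evidence is limited and comes from cell culture, so the risk in whole insects is uncertain, but you can check your own animals cheaply.

Extract DNA and total RNA from several fresh pools. Amplify two viral regions and a host ribosomal protein gene from the DNA and from random-primed cDNA, including positive and no-template controls. For the RNA, run untreated, DNase and RNase versions. Signal remaining after DNase, and only with reverse transcriptase, shows transcripts, while signal remaining after RNase shows DNA. Require both regions to agree, and try others if you suspect a viral fragment in the mosquito genome.

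Report a confirmed positive as infection despite the sequencing. If the tests are negative and the controls behave, report "virus not detected in the pools tested."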